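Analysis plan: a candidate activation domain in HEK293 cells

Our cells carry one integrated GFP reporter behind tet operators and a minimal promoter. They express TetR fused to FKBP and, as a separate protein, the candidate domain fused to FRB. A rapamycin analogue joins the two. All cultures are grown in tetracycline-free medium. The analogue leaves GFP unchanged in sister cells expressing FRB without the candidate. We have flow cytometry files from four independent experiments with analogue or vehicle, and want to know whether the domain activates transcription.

Subtract the mean GFP fluorescence of vehicle-treated cells from that of analogue-treated cells within each experiment, and credit the difference to the recruited domain. Use identical gates for live single cells throughout. Report the average of the four differences with a 95% confidence interval, and apply a paired test with the experiment as the unit of replication.

A drug response can overstate a domain's activity when the drug releases a whole TetR fusion from DNA, as anhydrotetracycline does. Any transcription driven by TetR itself, which can be substantial in *Plasmodium berghei*, then vanishes along with the domain's share. Such designs need a matched, single-copy line with TetR alone as their reference.

Here, the medium contains no tetracycline, so TetR occupies the operators in both conditions. Whatever it contributes appears in both readings and cancels. The sister cells also show that adding the analogue and recruiting FRB have no effect of their own. The ordinary comparison of drug with vehicle therefore answers the question, and a significant increase will be reported as activation in these cells.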